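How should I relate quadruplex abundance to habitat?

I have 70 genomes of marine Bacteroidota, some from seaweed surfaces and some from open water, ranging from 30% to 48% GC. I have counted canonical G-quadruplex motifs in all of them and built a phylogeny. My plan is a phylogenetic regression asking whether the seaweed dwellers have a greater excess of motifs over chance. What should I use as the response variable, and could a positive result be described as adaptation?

Use log2((observed + 0.5)/(null mean + 0.5)), taking the mean from sequences randomized within 1-kb windows. That denominator matters more than anything else here.

Low-GC genomes often contain G-rich tracts extending a kilobase or beyond, and these yield disproportionately many accidental motifs. Genome-wide randomization averages the tracts away. If one habitat's genomes are patchier, your regression will report that as a difference in motif enrichment. Avoid length × (GC/2)^12 as well, since it runs low at low GC and high at high GC.

Here is the workflow for each genome.

1. Produce 1,000 reference randomizations that retain each contig's dinucleotide composition.
2. Produce 1,000 local ones by splitting contigs into non-overlapping 1-kb segments, dinucleotide-shuffling each, and concatenating them in their original order.
3. Apply the same motif search to both strands of everything. Tabulate raw counts, the log ratio, and p = (1 + randomizations at or above the observed count)/1,001 for each null.
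4. Redo the local version at 200 bp and see whether the habitat coefficient holds. No width is known to be ideal, and short segments can hide true excess because the motif's own guanines raise the expectation.
5. Leaving out the motifs, calculate the density of guanine runs of length three or more in 200-bp bins to 1 kb on either side. If it exceeds the genome average, distrust the reference scores.
6. Collapse identical motif sequences to one count, in real and randomized genomes alike, and check that any excess persists.

Fit your model to the 1-kb scores. A habitat effect seen only with the reference scores points to regional composition, without ruling out function.

Adaptation needs separate evidence. Align orthologous regions among close relatives and test whether guanine runs within motifs are retained more often than other guanine runs there. Shared motifs alone are insufficient, and none of this shows that they fold in vivo.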